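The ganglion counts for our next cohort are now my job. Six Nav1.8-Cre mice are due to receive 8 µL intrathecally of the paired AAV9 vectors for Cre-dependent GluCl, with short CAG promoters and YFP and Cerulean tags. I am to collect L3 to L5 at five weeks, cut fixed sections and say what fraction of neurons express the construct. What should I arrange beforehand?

I need a fallback, because this pair stains weakly with anti-GFP in sections even though it makes working channels. I will request uninjected and injected Cre-negative mice and store alternate sections RNase-free.

First I will plot antibody intensity per neuron against identically imaged uninjected tissue. A distinct positive group, with the rest at background and a count that barely moves with the cutoff, would let me keep the antibody.

Otherwise I will run RNAscope: hydrogen peroxide, protease, eGFP probe for 2 hours at 40°C, amplification and Fast Red. My cutoff will be the negative-control probe's mean plus two standard deviations. The Cre-negative mice will measure leak with either method.

Is RNAscope sure to give me the right answer? No. It gives countable signal in this system, but it has not been shown to beat immunostaining for accuracy. It also detects either subunit, so it cannot identify cells with complete channels. Still, I need neurons I can classify. Unless the antibody separates them clearly, I will report the percentage positive for tag mRNA.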